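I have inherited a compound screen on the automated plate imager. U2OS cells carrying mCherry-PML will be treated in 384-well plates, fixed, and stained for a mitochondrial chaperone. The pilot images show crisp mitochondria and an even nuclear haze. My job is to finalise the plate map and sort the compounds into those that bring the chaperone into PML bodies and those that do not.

I should reserve wells on the first plate for cells whose PML bodies visibly contain GFP-tagged chaperone, and stain them with the screening antibody. Crisp mitochondria cannot tell me whether it works inside those bodies, so real hits could be scored as inactive. Anti-mCherry wells would test penetration, but could pass while the chaperone's epitopes stayed masked.

The construct must lose its mitochondrial presequence and keep the epitopes. I will express it with and without mCherry-PML and use a far-red secondary across the plate, setting endogenous exposures separately. The pipeline will find bodies by GFP, include dim cells, and calculate background-subtracted body intensity over nearby nucleoplasm in green and far-red. Diffuse fusion must stain too, to show that the construct is recognised.

If both ratios rise together, negative wells can read "no detectable enrichment". If only GFP rises, or the fusion never enters PML bodies, those wells stay undetermined. This failure is known from just one antibody in one cell line, so my control wells must tell me whether it affects ours.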